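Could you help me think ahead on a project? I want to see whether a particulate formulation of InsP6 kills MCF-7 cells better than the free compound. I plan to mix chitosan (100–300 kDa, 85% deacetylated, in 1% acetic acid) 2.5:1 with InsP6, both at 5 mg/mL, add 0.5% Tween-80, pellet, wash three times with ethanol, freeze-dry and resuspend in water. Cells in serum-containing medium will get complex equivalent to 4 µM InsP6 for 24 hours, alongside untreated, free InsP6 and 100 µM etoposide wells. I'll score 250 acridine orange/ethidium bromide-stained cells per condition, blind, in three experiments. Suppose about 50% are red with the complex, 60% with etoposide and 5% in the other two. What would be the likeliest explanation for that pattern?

Let's start with how much material the cells see. At 660 g/mol, 4 µM InsP6 is about 2.6 µg/mL, so the mixing ratio gives us roughly 7 µg/mL chitosan. Could that polycation kill by itself? We would generally need tens to hundreds of µg/mL, and here its charge is reduced by InsP6, neutral pH and serum proteins. Even with severalfold poorer loading, it is unlikely to kill half the cells.

What about carryover? Tween-80 and acetic acid wash out in ethanol, which leaves during drying, and we then dilute the product enormously. Could the red be misleading? Acridine orange turns acidic vesicles red in living cells, but we can distinguish those cytoplasmic dots from ethidium-stained nuclei, so we should score nuclei.

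The likeliest explanation is therefore that the particles carry InsP6 into cells and make it cytotoxic at a dose where the highly charged free compound enters too poorly to act. We would conclude that the formulation kills better than free InsP6. A matched chitosan-tripolyphosphate particle would confirm the attribution, and I would expect it to sit near background. Red nuclei show lost membrane integrity, so we would need chromatin morphology or an earlier annexin V measurement to call it apoptosis.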